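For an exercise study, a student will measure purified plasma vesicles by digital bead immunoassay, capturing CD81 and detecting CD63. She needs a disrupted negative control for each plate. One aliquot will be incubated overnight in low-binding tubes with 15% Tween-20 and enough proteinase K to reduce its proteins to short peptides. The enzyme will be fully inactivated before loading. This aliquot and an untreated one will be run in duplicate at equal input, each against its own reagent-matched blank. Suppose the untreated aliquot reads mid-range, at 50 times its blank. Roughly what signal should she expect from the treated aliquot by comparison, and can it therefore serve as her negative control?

A bead gives a specific signal only when captured CD81 remains physically connected to a recognizable CD63 epitope. The treatment can therefore remove signal either by separating the two proteins or by destroying either epitope.

The detergent alone would be an uncertain route. Tween-20 is mild, and even at high concentration it cannot be assumed to dissolve every vesicle or separate tetraspanin clusters. However, the antibodies bind extracellular loops, which proteinase K can reach without crossing a membrane. Those loops are compact and disulfide-bonded, so they might withstand a brief digestion, but the stated condition is overnight reduction to short peptides. Whether lipid particles survive is then irrelevant, because they carry nothing to capture or detect. A peptide retaining a linear epitope could not bridge both antibodies either.

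Carryover is the next consideration. Active protease could digest the assay antibodies and give a low reading for the wrong reason, but it is fully inactivated. Residual Tween-20 or inactivation reagent could shift the background, but the reagent-matched blank shifts with it. Adsorption overnight is limited by the low-binding tubes and could not create a positive signal in any case.

The untreated reading consists of one part background and 49 parts sample signal. Even if 1% of that signal survived, the treated aliquot would read only about 1.5 times its blank, and complete digestion should leave less. Since digestion would also destroy nonvesicular protein complexes, the loss demonstrates dependence on intact protein rather than on a membrane, which is sufficient for a plate negative control.

She should expect the treated aliquot to read at about its own blank, roughly one-fiftieth of the untreated signal-to-blank ratio and essentially zero after subtraction. Given the stated digestion, this is highly likely, and the aliquot can serve as her negative control as planned.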